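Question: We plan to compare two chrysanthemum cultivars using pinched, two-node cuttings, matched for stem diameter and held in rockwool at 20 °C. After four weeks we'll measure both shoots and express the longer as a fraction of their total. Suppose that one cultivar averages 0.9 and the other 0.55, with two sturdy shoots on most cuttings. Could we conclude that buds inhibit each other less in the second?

Best answer: You would be inferring a history from its final state. That is risky wherever something suppressed can escape later, because the escape hides how firm the suppression was. Yeast researchers meet this when probing silenced DNA with a polymerase: transcription is almost shut out at first, but long exposure makes the barrier look poor.

In your cuttings, one shoot might hold the other back for a fortnight, stop, and then be overtaken or matched. You would get 0.55 and credit weak inhibition to a cultivar with strong inhibition. Certain Arabidopsis lines behave this way. Why their leading branches stop is unknown, so I can't predict whether chrysanthemum will.

You could conclude that the shoots end up more equal, but weaker competition also requires that they grew simultaneously. Measure both daily and, for each cutting, graph upper against lower shoot length, connecting the days. A track up the diagonal supports your interpretation. A track that follows one axis before bending sharply inward suggests inhibition followed by release. Compare how common those tracks are in each cultivar, and make your claim only if the low scores come from diagonal ones.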